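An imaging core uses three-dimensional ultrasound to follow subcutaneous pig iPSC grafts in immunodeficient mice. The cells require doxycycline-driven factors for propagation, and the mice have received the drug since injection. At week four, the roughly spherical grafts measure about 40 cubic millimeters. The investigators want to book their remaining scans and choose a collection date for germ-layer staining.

**1. Should doxycycline stop now?**

No. Engrafted cells can remain dependent, and a week without induction can remove nearly 90% of the volume.

**2. Which reading should trigger withdrawal?**

Wait for roughly 500 cubic millimeters, within humane limits. By V = πd³/6, that is almost 10 mm across, which may take seven weeks.

**3. When should collection follow?**

Collect one week later, when all three lineages can already stain. Evidence for this interval is limited, so scan daily and collect sooner at one eighth of the withdrawal volume or about 65 cubic millimeters.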